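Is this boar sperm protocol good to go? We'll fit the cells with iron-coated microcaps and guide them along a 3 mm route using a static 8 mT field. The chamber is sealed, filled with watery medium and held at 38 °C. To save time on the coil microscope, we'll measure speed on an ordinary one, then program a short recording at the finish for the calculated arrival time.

**Best answer:** Currents from evaporation would be many people's first concern, but your sealed chamber takes care of those. I would question the assumption that a swimmer keeps its pace once something holds its heading. A flagellum's motion depends on the forces at its base, and changing those can matter as much as adding drag.

Your caps will turn freely during calibration but feel an aligning torque during the run. If that speeds the cells up, they could pass the finish before recording starts, and you would blame failed guidance.

Capped bull sperm can swim about 1.6–1.7 times as fast in a static 5–10 mT field without beating more often, probably because restrained head yaw changes the waveform. For boar cells this is only a suspicion, so check before fixing the schedule. Record your capped cells at zero and 8 mT, for three seconds at around 500 frames per second. Toggle the field on one swimmer, which should reveal any reversible gain, and confirm that empty caps don't drift. Then calculate arrival from field-on progress along the route, since guided paths can be helical.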